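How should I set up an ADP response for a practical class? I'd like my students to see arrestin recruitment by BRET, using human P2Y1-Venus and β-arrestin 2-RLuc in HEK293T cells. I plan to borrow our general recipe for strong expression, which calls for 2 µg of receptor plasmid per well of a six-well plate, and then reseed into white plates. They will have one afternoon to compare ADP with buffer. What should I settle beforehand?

Settle the receptor dose. Strongly expressed P2Y1 has already recruited arrestin before anyone picks up a pipette. Your students would get a high baseline with no detectable rise, and wrongly conclude that ADP doesn't recruit arrestin.

Run a pilot with 2 µg, 200 ng and 20 ng of receptor plasmid, keeping the arrestin plasmid the same throughout. Add a transfection with tagged arrestin alone, and check that donor luminescence stays steady across the set. Split each batch among vehicle, 10 µM ADP and 10 µM MRS2179, an inverse agonist, and read 15 minutes later.

Vehicle against arrestin alone tells you how raised the baseline is. Each ligand against its own vehicle tells you the response. If MRS2179 pulls down a high baseline, and ADP starts working at a lower plasmid dose, expression was hiding the response.

Give the class whichever dose produces the clearest repeatable ADP rise. If you also want them to see inverse agonism, hand out a second batch made with 2 µg.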